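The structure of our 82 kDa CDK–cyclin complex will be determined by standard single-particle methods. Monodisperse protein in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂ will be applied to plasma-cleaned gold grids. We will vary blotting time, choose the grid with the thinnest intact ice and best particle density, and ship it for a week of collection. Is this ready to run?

Review: Every acceptance criterion here concerns whether particles are visible, and none concerns which way they face. A thin film keeps them close to its surfaces, where one side probably sticks to the air–water interface. An excellent-looking grid can then contain essentially one view, and further images mostly repeat it.

Kinase–cyclin assemblies of this size can be extremely biased in plain buffer, however well they behave on a column. The selected grid could consume the week and yield density smeared along one axis. Tilting on the day would thicken the effective ice and recover only some of the missing information.

I would approve the plan once it provides for correcting and verifying orientation before shipment. Obtain the 21-residue, lysine-rich cryo-EM additive peptide in advance. Dilute the complex to 0.4 mg/mL, add 200 µM peptide on ice, and retain an untreated aliquot. Apply 4 µL at 5 °C and 100% humidity, blot for 1–2 seconds and plunge. This can support maps near 2.3 Å, although experience is confined to one laboratory and the best dose is unknown. Screen at least 500 movies with live 2D classification and 3D refinement, comparing directional resolution and angular spread against the untreated sample. Ship only a grid with wide coverage and no streaking.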